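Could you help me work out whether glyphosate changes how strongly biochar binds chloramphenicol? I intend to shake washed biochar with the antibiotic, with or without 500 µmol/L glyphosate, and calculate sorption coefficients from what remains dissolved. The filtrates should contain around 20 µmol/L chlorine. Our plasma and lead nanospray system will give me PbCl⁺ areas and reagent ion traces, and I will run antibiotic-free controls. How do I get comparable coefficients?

Most people would first normalize each area to the reagent ions at the apex. That could create a false competition effect. Near 500 µmol/L glyphosate, those ions lose almost a third, but the chlorine area loses only around a tenth. Normalizing can inflate dissolved antibiotic by about 30%, making binding look weaker in just that treatment. Biochar filtrates may behave differently from simple solutions, so measure their response.

1. Inject solvent and each treatment's filtrate, with and without 20 µmol/L added chlorine as chloramphenicol.
2. Subtract unspiked from spiked areas, then divide each filtrate difference by the solvent difference.
3. Where the ratio falls outside your tolerance around one, use standard addition or matched standards.
4. Subtract the chlorine in the corresponding antibiotic-free control, and halve the remainder, since chloramphenicol carries two chlorines.
5. Calculate Kd = (initial − dissolved concentration) × volume / (biochar mass × dissolved concentration).

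Better accuracy than normalization hasn't been demonstrated, but each treatment gets its own measured chlorine response. Compare the coefficients on that basis.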